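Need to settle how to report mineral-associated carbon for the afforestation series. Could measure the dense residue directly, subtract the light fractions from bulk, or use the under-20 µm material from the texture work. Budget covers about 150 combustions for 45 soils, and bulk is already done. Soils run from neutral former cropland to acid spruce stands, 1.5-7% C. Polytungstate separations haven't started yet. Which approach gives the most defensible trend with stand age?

Measure the dense residue directly. Subtraction assigns every error and all dissolved losses to the mineral pool, and these are likely to vary as the stands become more acid and litter-rich, which could create a false age trend. The under-20 µm material includes fine particulate carbon, and is unusable if the texture pretreatment involved peroxide.

1. Pilot the two extremes, starting with 5 to 10 g of soil, polytungstate at 1.8 g/cm³ and about 400 J/mL of sonication after removing the free light fraction. Check the residue for plant fragments, then fix the settings.
2. Randomise stand ages across batches. Rinse the light fractions, but dry the residue unwashed at about 50 °C, then weigh and grind it with its salt. Repeated rinsing strips carbon from sodium-loaded soil, probably more from neutral or carbon-rich samples, which could distort your trend. Use low-nitrogen polytungstate, check it for C and N, and tell the analyser operator. If you must rinse, keep it minimal and uniform, and measure carbon in the washings.
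3. Spend 45 combustions on residues, 45 on combined light fractions, and the rest on the pilot, full procedural duplicates, a reference soil and reruns. Analysing free and occluded fractions separately takes 135, so only do that if the distinction matters.
4. Report residue carbon concentration times its mass fraction, both including the salt, in g/kg soil, alongside recovery against bulk. Aim for 90 to 105%, and check that recovery doesn't track age.

Test the former cropland for carbonate from liming, and include clay content as a covariate. For stocks, use equivalent soil mass, since bulk density usually falls under trees. If density separation proves unworkable, a fresh size separation without oxidant is the best fallback.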